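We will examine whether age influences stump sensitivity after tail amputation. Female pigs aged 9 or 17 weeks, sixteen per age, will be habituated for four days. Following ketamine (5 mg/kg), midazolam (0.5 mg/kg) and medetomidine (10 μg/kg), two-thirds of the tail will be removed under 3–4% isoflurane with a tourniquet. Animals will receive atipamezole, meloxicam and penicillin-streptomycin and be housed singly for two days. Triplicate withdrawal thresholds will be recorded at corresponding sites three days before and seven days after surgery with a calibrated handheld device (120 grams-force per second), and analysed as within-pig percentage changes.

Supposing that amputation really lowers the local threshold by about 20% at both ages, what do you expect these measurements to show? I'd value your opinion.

My first question is whether anything besides amputation lasts until day seven. The sedatives and isoflurane clear over hours, and meloxicam's half-life in pigs is also a matter of hours, so perioperative doses should be long gone. A brief tourniquet is unlikely to leave lasting nerve injury, and single housing ends five days before testing. Four days of habituation should limit drift from repeated handling. To erase a 20% fall, these influences would have to raise thresholds by 25%, which seems implausible.

Next I'll compare the ramp with reaction time. For an illustrative threshold of 1,000 grams-force, a trial takes about eight seconds. A delay of roughly 0.3 seconds adds 36 grams-force to both readings, turning a 20% fall into about 19%. That hardly matters, and sensitisation moves readings away from the device's upper limit.

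Growth could matter a little more, because the sessions are ten days apart and thresholds tend to rise with size. If they rose by 30–50% over the eight weeks between your ages, ten days would add roughly 5–7%, leaving a measured fall of about 14–16%. The difference in that drift between ages would probably be only a few points, although you would need sham animals to measure it.

I expect a clear fall in both groups, roughly 15–20% from each pig's baseline, with no convincing age difference in percentage change. The older pigs may have higher absolute thresholds and lose more grams-force, but your within-pig percentages should show similar sensitisation at both ages.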